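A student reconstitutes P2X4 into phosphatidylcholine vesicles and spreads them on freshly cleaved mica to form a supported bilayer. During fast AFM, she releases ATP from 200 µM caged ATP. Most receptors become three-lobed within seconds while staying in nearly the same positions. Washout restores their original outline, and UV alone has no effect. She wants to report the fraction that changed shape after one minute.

She should keep this preparation and count the responding receptors in her existing movies.

**Question 1. When would nearly stationary receptors be a reason to change the support?**

They would raise concern if a strongly adhesive coating such as polylysine held them down, especially if responses needed minutes or unusually high ATP. That coating may hinder subunits or sequester ligand, and weaker adsorption would then be appropriate.

**Question 2. Why does that concern not apply here?**

Her receptors sit in a lipid bilayer on uncoated mica, so there is no polylysine to interfere. They also respond promptly and reversibly. Staying in one place does not itself show impairment, and moving them out of the membrane would solve no problem.

**Question 3. How should she calculate the result?**

She should identify all resolvable, initially round receptors before the flash and score those same particles at one minute using a fixed criterion. The fraction is the number that became three-lobed divided by the number scored. She should use unsymmetrized images and report variation between independent preparations.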